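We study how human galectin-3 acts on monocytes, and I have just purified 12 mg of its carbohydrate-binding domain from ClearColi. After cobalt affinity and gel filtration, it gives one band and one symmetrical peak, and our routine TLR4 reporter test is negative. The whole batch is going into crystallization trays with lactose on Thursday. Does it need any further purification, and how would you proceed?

Your protein is ready for screening. ClearColi preparations need polymyxin B resin and a check on CD14-rich monocytic reporters when they will meet human innate immune cells, which sense bacterial products that a TLR4 assay overlooks. This batch is going only into crystal trays, where nothing can mount an immune response, so neither step is needed. Concentrate it to roughly 10 mg/ml, add lactose in excess, and spin out any aggregates. Then set up your usual screens, adjusting the protein concentration if nearly all the drops stay clear or precipitate.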